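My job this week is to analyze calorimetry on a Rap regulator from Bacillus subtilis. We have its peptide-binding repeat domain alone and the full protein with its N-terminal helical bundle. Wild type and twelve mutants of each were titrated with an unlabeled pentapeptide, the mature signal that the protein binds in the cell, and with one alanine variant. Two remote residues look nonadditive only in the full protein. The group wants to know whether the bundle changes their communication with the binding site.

These numbers arise because a mutation in the protein changes the cost of a substitution in the peptide, within one particular complex. That makes trouble when the peptide is a dye-bearing scrap of a larger partner. Restoring its flanks can erase distal couplings with little change in affinity, so I would need a longer ligand before crediting a neighboring domain.

Here, though, the five residues are the entire natural signal, and nothing is attached to them. There are no missing flanks to restore and no dye to move. I can compare the constructs directly.

For each mutant I'll take RT ln[(Kp × Kl)/(Kw × Kpl)], where the dissociation constants refer to the altered protein, altered ligand, wild-type pair, and both alterations, respectively. Negative will mean that binding suffers more than additively. Then I'll subtract the repeat domain's value from the full protein's, propagate the errors, and repeat the complete cycles for both remote residues. If the differences clearly exceed their uncertainty, I'll report that the bundle changes those residues' coupling to the substituted position.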